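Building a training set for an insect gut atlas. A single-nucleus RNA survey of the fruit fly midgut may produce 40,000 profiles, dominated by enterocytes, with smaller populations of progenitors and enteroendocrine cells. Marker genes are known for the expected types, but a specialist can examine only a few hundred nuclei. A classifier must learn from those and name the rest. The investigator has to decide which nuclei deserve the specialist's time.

Spend the labels on the nuclei the classifier is least certain about, and handle artifacts as a separate task. Aiming at moderate uncertainty looks like a prudent way to dodge doublets, but on filtered data, selection near the 75th percentile tends to fall below random sampling. One untested explanation is that such a band never reaches the tail holding rare types and difficult boundaries, and also gives up the broad coverage of a random sample.

Begin by removing doublets. Assemble about 20 starting nuclei by visiting each expected type in turn and taking the unchosen nucleus with the highest mean expression of its markers. This captures more types than a random start. Label them and fit a random forest, usually a better selector than logistic regression, on about 20 principal components.

For each unlabeled nucleus, calculate the entropy H = −Σ p log₂ p, where p runs over the predicted type probabilities. Have the ten highest labeled, refit, and continue to the end of the budget. The specialist may reject any that look artifactual. Choosing the lowest maximum probability also works, though retreating to its 25th percentile fails in the same way. Keep a tally of selected types, since an absent type resembling a labeled one may never register as uncertain.

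The ranking of these strategies is firmer than the margins between them. If annotated reference data exist, measure held-out balanced accuracy against random selection at equal budgets over about ten train-test splits. Put any gentler cutoff, even the 95th percentile, through that check first.

Expect particular benefit when types are imbalanced, although even sampling from clusters grouped by marker-assigned type sometimes competes. The ranking is not established for heavy doublet contamination or unreliable labels, and it says nothing about drawing from everything above a percentile.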